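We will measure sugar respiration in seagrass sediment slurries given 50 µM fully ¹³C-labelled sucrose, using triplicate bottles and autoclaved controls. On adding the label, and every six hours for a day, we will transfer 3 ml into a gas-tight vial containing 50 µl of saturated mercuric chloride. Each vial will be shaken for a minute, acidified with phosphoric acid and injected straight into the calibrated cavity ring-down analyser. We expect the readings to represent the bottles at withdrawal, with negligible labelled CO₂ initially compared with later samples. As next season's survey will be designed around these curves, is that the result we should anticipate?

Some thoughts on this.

My first concern is whether labelled CO₂ could form after withdrawal. Your mercuric chloride comes to roughly 4 mM, and sulfide and organic matter in seagrass sediment can bind much of that, so the kill may be incomplete. In stored vials, surviving cells could keep respiring sucrose and inflate even the initial sample. But you acidify after a minute and measure immediately. Even unchecked respiration for that minute would be tiny beside six hours of incubation.

Could the acid itself create the signal? It can hydrolyse sucrose, but that gives glucose and fructose, with no appreciable CO₂ under these conditions. The autoclaved controls would also expose chemical conversion or labelled carbonate in the stock.

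Then I wonder whether real respiration could be hidden. The sucrose supplies 600 µM of labelled carbon, against a little over 20 µM of natural ¹³C in seawater inorganic carbon, so respiring even a few percent should show clearly. Dissolving sediment carbonate would dilute the isotope ratio, but would not remove the excess ¹³C you are measuring. Hydrogen sulfide released by acid can bias cavity ring-down isotope readings, although mercury holds some of it as an insoluble sulfide, and the remaining bias matters much more near natural abundance than at the enrichment you should reach.

So yes, I would expect, with fairly high confidence, readings that represent the bottles at withdrawal and negligible initial labelled CO₂ compared with later samples. Go ahead as planned.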